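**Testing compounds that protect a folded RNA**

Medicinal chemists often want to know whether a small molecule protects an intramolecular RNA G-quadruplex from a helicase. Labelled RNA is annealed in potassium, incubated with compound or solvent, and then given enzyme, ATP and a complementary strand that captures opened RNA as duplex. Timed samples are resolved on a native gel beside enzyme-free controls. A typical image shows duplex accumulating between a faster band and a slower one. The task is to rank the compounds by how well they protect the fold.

Judge each compound by what happens to the intramolecular band, expressed as a fraction of all the RNA in its lane. Potassium also supports quadruplexes built from several strands, and these yield an identical duplex when opened. They may supply all of the product while a very stable intramolecular fold resists the enzyme. A compound that suppresses duplex could then be protecting the wrong structure, an error that survives background subtraction.

Establish the identity of each band with three references: folded RNA alone, preformed duplex and RNA annealed in lithium. The intramolecular form (M) usually runs ahead of the duplex (D), with the intermolecular form (H) behind. Expect less H in lithium. A slow band that appears without protein is not bound enzyme.

Next, integrate all bands in all lanes, including controls and time zero. Sum M, D, H and any other RNA signal to obtain T, and compute m = M/T, d = D/T and h = H/T. Graph these against time for every condition. Intramolecular unfolding is U(t) = 1 − m(t)/m(0), and the same calculation applies to h.

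Examine the solvent series before ranking anything. Across replicates, m must fall, and fall further with helicase than with capture strand alone. If it holds steady, there is no detectable intramolecular unfolding for a compound to inhibit. In that case, verify the enzyme on a weaker, two-tetrad substrate.

Fit every fraction that declines to f(t) = c + A·exp(−kt), and tabulate the apparent rate k with the starting abundance. Compare the amount and rate of duplex formation with each loss to see which species feeds it. Then rank the compounds by how much they reduce the enzyme-dependent loss of m.

How commonly helicases spare the intramolecular form is unknown, so inspect each enzyme and substrate. Remember also that RNA refolding before capture is invisible, and that exchange between folded forms makes band losses net quantities.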